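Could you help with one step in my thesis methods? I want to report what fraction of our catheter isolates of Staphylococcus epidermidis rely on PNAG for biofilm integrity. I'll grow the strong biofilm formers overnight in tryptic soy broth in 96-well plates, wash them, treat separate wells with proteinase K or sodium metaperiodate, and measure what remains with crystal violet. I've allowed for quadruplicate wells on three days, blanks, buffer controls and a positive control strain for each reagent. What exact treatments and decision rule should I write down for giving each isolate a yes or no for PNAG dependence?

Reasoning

The usual rule calls a biofilm PNAG dependent if periodate removes it and proteinase K does not. That assumes periodate wells differ from buffer wells only in having lost PNAG, so I need to check the chemistry. The replication and blanks already cover washing variability and background staining.

PNAG is linked 1,6, leaving neighbouring hydroxyls at carbons 3 and 4 for periodate to attack. But that cleavage opens the sugar ring without cutting the backbone. The resulting aldehydes could even crosslink with amines on proteins or deacetylated PNAG. A biofilm held together by PNAG could therefore stay attached and stain well (results on this are mixed, with some labs finding no periodate resistance), while oxidation of other components could loosen one that lacks it. A positive control chosen because it responds to periodate would reveal neither error. Proteinase K cannot settle the matter either, since a biofilm can need both protein and PNAG.

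I am fairly confident that this risks a biased fraction, probably an underestimate, though I cannot say by how much. Dispersin B hydrolyses the PNAG backbone, so I would use it in place of periodate.

I would write down 200 µL per washed well of dispersin B at 40 µg/mL in PBS, with separate wells receiving proteinase K at 100 µg/mL in 20 mM Tris, pH 7.5, and 100 mM NaCl. Both run for two hours at 37 °C beside their own buffer controls. Wells are then washed, dried, stained with 0.1% crystal violet for 15 minutes, rinsed, eluted in 33% acetic acid and read at 590 nm. A plate counts only if a known PNAG dependent strain, such as 1457, disperses.

An isolate scores yes if dispersin B lowers its mean blank-corrected absorbance by at least 50% against buffer on at least two of three days, and no otherwise. That cutoff is a convention to fix beforehand, and proteinase sensitivity is reported separately without changing the call.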